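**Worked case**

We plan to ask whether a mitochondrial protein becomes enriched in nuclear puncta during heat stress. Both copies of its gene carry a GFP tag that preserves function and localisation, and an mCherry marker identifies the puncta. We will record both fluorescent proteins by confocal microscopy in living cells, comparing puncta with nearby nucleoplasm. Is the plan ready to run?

Overexpression is the customary objection, but this protein is made from its own gene.

The design resembles those in which a target goes unseen inside a dense structure. That error requires a probe that must reach and bind a site, which packing or partners can prevent. Thus an antibody against p32 can stain mitochondria yet miss nuclear puncta, possibly through masking, and its negatives need checking against puncta containing fluorescent p32.

Here, however, the signal comes from GFP itself. Nothing has to enter the puncta or find an epitope, so the plan can run as written. Subtract background, divide punctum intensity by nearby nucleoplasmic intensity, and compare stressed with unstressed cells. Report ratios near one as no detectable enrichment.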